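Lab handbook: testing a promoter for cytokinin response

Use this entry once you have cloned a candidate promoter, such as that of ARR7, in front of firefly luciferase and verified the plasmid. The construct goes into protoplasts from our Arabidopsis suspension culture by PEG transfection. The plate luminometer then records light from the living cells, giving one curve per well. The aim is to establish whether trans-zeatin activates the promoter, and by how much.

1. **Transfect in the morning and measure that day.** Cells left overnight are brighter, but most of the induction can disappear, probably beneath luciferase made without hormone. Fold induction equals 1 + S/B, where S is hormone-dependent signal and B is background. Baseline normalization cannot rescue a large B.

2. **Balance total DNA with empty vector.** Additional plasmid reduces reporter output. Include a type-B response regulator as a positive control, since the reporter alone may respond weakly. It can boost hormone-specific activity roughly 5- to 30-fold, but may increase background.

3. **Rest the washed cells for 6 hours at about 25°C.** This allows expression while background is still low.

4. **Split each transfection and add D-luciferin to 200 µM.** Use at least four wells each for mock and treatment, so that you can judge noise.

5. **Read immediately, then every 5 minutes for one hour.** This shows whether paired wells agree before treatment.

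6. **At 7 hours, add trans-zeatin to 1 µM, or mock.** Resume straight away, because fast promoters peak after roughly 1 to 2 hours. Record for up to 10 hours.

7. **Calculate each post-treatment area under the curve (AUC).** Report AUC(treated)/AUC(mock) for fold induction and AUC(treated) − AUC(mock) for hormone-specific activity, because the ratio alone depends heavily on background.

8. **If bright wells barely respond, shorten the rest first.** Check an endogenous target by qPCR to distinguish masking from unresponsive cells. Native genes remain inducible after a night's rest, so a good qPCR schedule can fail here.

9. **For each new promoter or line, compare 4, 6 and 8 hours with overnight.** The timing comes from a single culture, and weak responders may need 8 hours. Select the clearest separation of treated from mock relative to noise. Retest for mesophyll protoplasts, other stimuli or destabilized reporters. This schedule does not apply to stable lines.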